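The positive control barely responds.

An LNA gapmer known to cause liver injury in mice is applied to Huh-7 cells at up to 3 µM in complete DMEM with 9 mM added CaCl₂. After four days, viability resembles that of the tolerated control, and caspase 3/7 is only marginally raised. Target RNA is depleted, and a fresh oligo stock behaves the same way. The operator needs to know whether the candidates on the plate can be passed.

Do not pass them yet. The likely cause is the glucose in the DMEM, which sustains hepatoma cells through glycolysis even when their mitochondria are injured. More calcium is unlikely to help, since the RNA depletion already shows delivery.

To correct this, replace the glucose with galactose so that survival depends on oxidative phosphorylation. Mix 43.55 mL glucose-free DMEM, 5 mL FBS, 0.5 mL of 1 M galactose and 0.45 mL of 1 M CaCl₂, leaving 0.5 mL for oligo. Repeat the titration beside a matched glucose plate, sampling between two and five days. Cell loss may take about 72 hours. Express blank-corrected signals relative to oligo-free wells with the same sugar and calcium.

The fault is resolved when untreated galactose cultures remain healthy and the positive control clearly departs from the tolerated one. Set cutoffs from that pair and retest every candidate.

This remedy rests on limited gapmer evidence, so try other references with known animal outcomes too. Mouse-specific off-targets and immune-mediated injury can remain invisible in either sugar.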